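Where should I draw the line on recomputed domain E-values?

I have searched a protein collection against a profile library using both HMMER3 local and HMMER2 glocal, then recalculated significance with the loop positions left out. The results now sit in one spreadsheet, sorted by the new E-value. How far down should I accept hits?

These lists arise differently: HMMER3 reports prefiltered, high-scoring fragments, while glocal HMMER2 also reports poor full-length alignments. That probably helps explain why HMMER3's false hits look more significant after rescoring, though the cause is unproven. A single line therefore gives unequal error rates.

Split your spreadsheet by program. Search and rescore structurally classified sequences with each, then find the E-value passing your tolerated share of its reported wrong-superfamily hits. Anticipate a HMMER3 limit two to three orders of magnitude lower, and verify both on superfamilies you left out.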